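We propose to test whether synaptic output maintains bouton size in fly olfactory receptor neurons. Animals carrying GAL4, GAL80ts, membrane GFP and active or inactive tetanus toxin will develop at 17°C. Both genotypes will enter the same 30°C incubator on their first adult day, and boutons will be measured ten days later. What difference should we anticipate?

Most reviewers would worry that heat alters boutons, but your shared incubator gives the controls equal heat. My concern is that the cells being measured receive a potent agent at full strength for so long. Such treatment can injure cells, and the injury then passes for the process under study. In yeast assays, extracting surface heme with strong pyridine inflates the apparent reducing activity, probably because damaged cells leak reductants.

Your equivalent would be swellings on injured axons counted as boutons, or lost terminals counted as retraction. I would expect distorted, probably sparser endings, which you could wrongly attribute to silence. The inactive construct removes both effects together.

Tetanus toxin can damage these axons directly, and young adults with high expression fare worst. Please keep adults at 17°C for about eight days, then limit induction to roughly four days at 27.5°C. These values rest on one receptor class, so pilot them, scoring beading, fragmentation and loss blind and imaging projection neurons to test transmission. Adopt the mildest schedule that blocks output.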